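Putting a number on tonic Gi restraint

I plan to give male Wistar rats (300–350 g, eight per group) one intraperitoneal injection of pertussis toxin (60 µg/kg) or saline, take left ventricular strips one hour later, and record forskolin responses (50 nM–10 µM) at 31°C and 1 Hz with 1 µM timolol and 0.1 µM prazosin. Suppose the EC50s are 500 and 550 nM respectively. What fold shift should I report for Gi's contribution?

The obvious calculation is 550/500, a 1.1-fold leftward shift with pertussis toxin, or about 0.04 log units. That would suggest Gi barely restrains the forskolin response.

This reading requires Gi to have been inactivated in the treated strips, and one hour is far too short. The toxin must be absorbed from the peritoneum, reach the myocytes, be internalised and trafficked, and then ADP-ribosylate most of the Gi pool. That takes hours even when it is applied directly to cultured cells, and rats are usually left for about two to three days. Both groups will therefore have largely functional Gi, and you would expect near-identical EC50s whether its restraint is strong or absent. A 10% difference is also within ordinary scatter for eight animals per group.

You should not report any fold shift as Gi's contribution from this experiment. Repeat it with tissue taken about 72 hours after injection, and confirm inactivation by loss of carbachol's antiadrenergic effect in separate strips without timolol, or by measuring how much unmodified Gi remains.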